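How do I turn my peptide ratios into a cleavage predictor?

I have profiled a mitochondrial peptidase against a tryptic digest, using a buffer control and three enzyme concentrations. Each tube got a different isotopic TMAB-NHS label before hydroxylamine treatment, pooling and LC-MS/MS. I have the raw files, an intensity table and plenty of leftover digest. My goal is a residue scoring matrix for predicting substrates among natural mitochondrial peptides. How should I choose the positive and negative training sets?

Most people would first call every depleted peptide a positive and every steady one a negative. That risks training the model on labeling chemistry. Contaminants in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, to a different extent for each tag. Loss in an enzyme channel creates false positives, while loss in the control hides substrates or imitates products. Normalizing cannot repair losses that depend on residue content.

1. Repeat the search with TMAB on Lys and N-termini, permitting nontryptic C-termini. Make Met oxidation, Tyr/His iodination (+125.897 and +251.793 Da) and Cys cyanylation (+24.995 Da) variable modifications.

2. Accept identifications when the tag count equals the number of free amines, the charge suits the sequence, and b or y ions explain most major fragments.

3. Remove every peptide containing Cys, Tyr or His from both training sets and from the background frequencies. This matters most, although it may cost half your library. Deleting only the modified hits leaves their depleted parents in the table, and side products can go unseen. Your hydroxylamine step removed tag esters from Tyr but left any iodine attached.

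4. Compute cleavage as 1 − enzyme intensity / control intensity. At the top concentration, use at least 60% for good substrates and 20–60% for weak ones, requiring a consistent dose trend. Take good substrates as positives and steady peptides as negatives, and handle rising products separately.

5. Replicate with the labels reassigned, keeping changes that follow the dose rather than the tag.

Mark Cys, Tyr and His as untested in the matrix, or their absence may be scored as rejection. Synthetic substrates can fill those gaps.

Not every batch is known to be affected. To check yours, label identical untreated aliquots with all four tags and compare ratio scatter between excluded and retained peptides. Restore the excluded ones only if channels are equal and side products negligible.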